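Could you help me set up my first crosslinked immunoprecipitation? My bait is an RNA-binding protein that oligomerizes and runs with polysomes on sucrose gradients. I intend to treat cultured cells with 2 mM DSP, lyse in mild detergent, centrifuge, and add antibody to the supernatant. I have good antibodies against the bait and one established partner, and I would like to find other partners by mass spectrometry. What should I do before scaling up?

Plan around 10 µM DSP, and let a small pilot set the final amount. With a bait like yours, millimolar crosslinker may knit neighboring complexes into material that sediments before the antibody ever meets it. The usable range can lie two orders of magnitude lower, so even a series ending at 50 µM could miss it.

Give matched dishes 0, 0.5, 1, 5, 10, 25, 50 or 100 µM fresh DSP in equal volumes of PBS. After 30 minutes at room temperature, add Tris, pH 7.5, to 20 mM for 15 minutes. Lyse and centrifuge, saving the pellets. Probe reducing blots for both proteins, loading the same share of each fraction, and divide pellet signal by supernatant signal. Take the last dose before either value rises clearly over the untreated one. If every dose raises it, go lower.

These figures come from an FMRP fragment and may not transfer to your protein. Before scaling up, check that your dose produces larger species on a non-reducing gel and recovers more partner than leaving DSP out.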